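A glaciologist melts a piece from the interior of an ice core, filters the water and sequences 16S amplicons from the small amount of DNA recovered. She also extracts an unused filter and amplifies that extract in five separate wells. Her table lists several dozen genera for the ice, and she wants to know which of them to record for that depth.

A contaminant averaging m copies per well is missing with probability exp(−m). At one copy, that is about 37%, and rarer contaminants are missed more often, so blank subtraction leaks.

With large m, a contaminant reaches every well and usually outnumbers chance arrivals. If one dominates all five blanks, its share C in the ice therefore approximates the background's ceiling. Accept genera above C. Discard those below roughly 0.2C, where strays crowd. Between these, record blank-absent genera as likely.

Without that anchor, use the fact that luck seldom repeats: replicate the ice PCR, retaining reproducible genera unexplained by controls.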